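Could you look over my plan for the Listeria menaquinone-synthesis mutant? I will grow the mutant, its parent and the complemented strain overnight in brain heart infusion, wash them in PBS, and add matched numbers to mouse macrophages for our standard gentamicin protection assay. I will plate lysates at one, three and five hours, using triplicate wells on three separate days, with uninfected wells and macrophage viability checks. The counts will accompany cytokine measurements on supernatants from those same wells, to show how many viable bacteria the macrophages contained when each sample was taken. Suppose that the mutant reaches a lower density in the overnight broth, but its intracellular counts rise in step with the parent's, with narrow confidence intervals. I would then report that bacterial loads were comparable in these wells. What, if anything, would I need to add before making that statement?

The statement you want to make is about how many viable bacteria were in the wells that supplied your cytokine samples, and you are plating those very wells at the times you sample them. That is a close match between measurement and claim.

The lower overnight density is unsurprising, because losing menaquinone impairs respiration and tends to limit growth in aerated broth. It would matter if you added equal volumes of culture, but you are adding matched numbers. Any meaningful difference in viable inoculum or uptake would also appear in the one-hour counts. I take rising in step to mean that the counts are similar at each time, as well as having similar slopes.

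You might wonder whether menaquinone or its precursors carried over from the broth, or something supplied by the host cell, is sustaining the mutant for these few hours. That would deserve attention if you were claiming that the pathway is dispensable inside macrophages. Here it could only explain why the loads are similar, and the bacteria you counted would still have been there.

Dying macrophages could mislead you by detaching or letting gentamicin reach the bacteria, but your viability checks address that. Extracellular bacteria should contribute little in an established gentamicin assay, and they are an unlikely source of counts that keep rising in the drug's presence. Poor recovery of the mutant on plates would lower its counts, so it would take a rather convenient hidden excess to produce agreement at all three times. Finally, three separate days and narrow intervals mean that your conclusion rests on measured similarity, with little room for a large difference concealed by noise.

I am confident that you need no additional experiment for this statement. Go ahead as planned and, if the counts come out as you describe, show them with their intervals beside the cytokine data and report that bacterial loads were comparable in these wells at one, three and five hours.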